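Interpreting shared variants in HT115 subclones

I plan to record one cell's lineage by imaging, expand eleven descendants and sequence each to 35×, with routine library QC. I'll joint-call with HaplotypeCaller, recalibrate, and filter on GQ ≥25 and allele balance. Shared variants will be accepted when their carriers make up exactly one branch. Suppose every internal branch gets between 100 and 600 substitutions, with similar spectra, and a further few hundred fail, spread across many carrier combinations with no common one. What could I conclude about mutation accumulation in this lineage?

My first concern is whether the imaged tree is wrong, since filtering against it could discard real mutations. Eleven descendants allow at most nine internal branches, against about 2,000 possible carrier combinations. A misplaced cell should leave a true branch's mutations, roughly a hundred or more, rejected under one recurring combination. Instead, the failures scatter and every predicted branch has support. A few hundred scattered errors would put only a handful on any branch by chance, far below 100.

Next I wonder about dropout. At 35×, a heterozygous diploid site has about 17 variant reads, so misses should be uncommon. With roughly one to five thousand accepted calls, even treating every failure as real would imply losses of around 5–25%, probably concentrated on branches with more carriers. That cannot readily explain a sixfold range.

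I would conclude that sequencing corroborates the tree and that substitutions accumulated throughout the sampled lineage, with similar spectra suggesting a stable mix of processes. The counts are modest underestimates and omit terminal branches. Their spread exceeds Poisson noise, but a branch can span several divisions, so I would divide by the imaged division count and callable genome size before quoting rates or claiming that they vary.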